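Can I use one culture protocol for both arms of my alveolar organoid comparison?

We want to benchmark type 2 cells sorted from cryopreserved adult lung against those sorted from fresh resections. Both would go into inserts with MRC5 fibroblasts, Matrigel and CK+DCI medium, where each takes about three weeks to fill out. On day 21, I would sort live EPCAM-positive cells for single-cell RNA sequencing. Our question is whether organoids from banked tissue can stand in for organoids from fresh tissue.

Yes, use the same protocol for both arms.

Identical conditions become a problem when one arm consists of established, feeder-free type 2 cells derived from iPSCs. In CK+DCI, MRC5 fibroblasts can reduce SFTPC in those cells within a week and move a subset into a KRT17-positive transitional state. They also reach confluence roughly three times sooner than primary cells. For that comparison, you would leave the fibroblasts out of the iPSC arm and start it later.

Both of your populations come directly from adult lung. They are primary cells, both need fibroblast support in this medium, and you already know that they grow at a similar pace. Withholding feeders from either arm, or shortening its culture, would introduce a difference unrelated to tissue banking.

Seed equal numbers of viable cells with the same fibroblast lot, feed them on the same schedule, and collect at day 21 without passaging. Apply the same live, EPCAM-positive gate throughout. Then compare expression and cell-state proportions between the groups, treating donors as your replicates.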